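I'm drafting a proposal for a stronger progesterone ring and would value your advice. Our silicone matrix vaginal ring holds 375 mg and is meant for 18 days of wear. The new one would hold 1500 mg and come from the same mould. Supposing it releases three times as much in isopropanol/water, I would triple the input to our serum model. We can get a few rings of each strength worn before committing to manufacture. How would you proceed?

Tripling the input would promise about three times the delivery you will get. Same-size silicone progesterone rings at these two loadings release almost equal amounts over about 18 days of wear, despite their wide separation in solvent.

Make the worn rings your first job. Keep wear time equal, confirm that plenty of drug remains, and calculate each ring's release as loading minus assayed residue. Divide the 1500 mg mean by the 375 mg mean. Expect a value near 1. Only a value matching the solvent ratio would justify your scaling, and an intermediate one would call for separate calibrations plus a third loading.

For the serum forecast, fit each solvent curve to P(t) = P0 + A(1 − exp(−αt)) + B(1 − exp(−βt)). Here P0 is the burst, A is the fast pool and B is the rest of the loading. Divide α and β by (1 + γ), tuning γ for each strength until the curve reproduces its mean worn release. Feed those curves into your model.

If the worn amounts come out alike, drop the 1500 mg ring from the proposal.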